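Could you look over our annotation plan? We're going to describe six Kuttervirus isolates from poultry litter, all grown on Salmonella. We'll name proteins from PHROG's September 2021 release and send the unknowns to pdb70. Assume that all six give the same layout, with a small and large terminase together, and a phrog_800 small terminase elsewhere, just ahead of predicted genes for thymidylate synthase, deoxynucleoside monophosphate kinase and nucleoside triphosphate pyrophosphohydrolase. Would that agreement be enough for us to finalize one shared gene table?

The change that matters most is to send the named proteins to pdb70 as well. Your plan would never examine phrog_800, whose terminase label is probably mistaken. Agreement among the six isolates is no confirmation, because all six would inherit the name from one source.

I would proceed in this order.

1. Run HHblits against UniRef30 to make a profile of every protein.
2. Search PHROG with HH-suite. Accept the best hit if its probability is at least 80% and its E-value is at most 1e-4. List the rest as having unknown function.
3. Search pdb70 with all the profiles, and save the first hit whose probability exceeds 80% and whose E-value is below 1e-3.
4. Read the alignments yourself. A match confined to one small domain is not grounds for naming the entire protein.
5. Go through each genome for jobs that usually take one gene but have been given to two. In your layout that is the small terminase, and suspicion falls first on the copy that has no large subunit beside it.
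6. Set that protein's structural hits alongside its neighbors. Rename it, as putative, when a broad match and the neighbors indicate the same alternative and another gene covers the original job. Retain the label when they back it. Call the function uncertain when they disagree, when only a small domain aligns, or when you cannot do the check.

For phrog_800, expect matches to deoxynucleoside kinases of known structure. These fit the three nucleotide metabolism genes that follow it, while the adjacent pair accounts for the terminase. It might be a related kinase acting on something else, but that would not make it a terminase either.

In the shared table, write "putative deoxynucleoside kinase", and add columns for the PHROG label you replaced, its release and your supporting evidence.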